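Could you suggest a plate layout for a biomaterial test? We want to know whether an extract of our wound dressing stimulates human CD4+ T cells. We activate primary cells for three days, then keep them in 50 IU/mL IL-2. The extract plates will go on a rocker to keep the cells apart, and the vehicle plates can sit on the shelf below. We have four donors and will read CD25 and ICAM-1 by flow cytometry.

Put vehicle wells on the rocker too. Gentle agitation can itself lower surface CD25 and ICAM-1 on preactivated CD4+ cells, despite added IL-2. Your extract could raise both from that lower baseline and still look inert beside the shelf control.

Split each donor's activated cells into vehicle and extract wells, both rocked and static, with identical plates, volumes and densities. Stain at the split, at about 48 hours and at any other harvest. Record intensity across all live single cells alongside percent positive, since dimmer cells may stay inside the positive gate. Check that rocking reduces clumps and preserves viability.

For each donor and marker, calculate log2(rocked vehicle / static vehicle) from the intensities, expecting a negative value. Then calculate log2(extract / vehicle) separately for the rocker and the shelf, and compare those responses within donors.

The evidence for the drop is thin and results vary between labs, so use your four donors as a pilot. Their mean and spread will show whether it occurs in your hands and how many donors you need.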